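A modeller would naturally assume that a simulated urea crystal with good dimensions after energy minimization is sound. Yet with certain automatically generated parameters, it collapses into disorder at room temperature, probably because the charges are too strong.

A grower might likewise expect seed from vigorous lettuce bearing yellow pollen. Plants strongly expressing the red pigment reporter RUBY look that healthy but set little selfed seed, apparently through male sterility. Both people have trusted an easy test to predict a harder one.

**Exercise**

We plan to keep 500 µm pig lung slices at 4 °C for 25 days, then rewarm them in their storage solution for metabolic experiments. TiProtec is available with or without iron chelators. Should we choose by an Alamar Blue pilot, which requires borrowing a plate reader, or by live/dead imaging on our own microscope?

**Solution**

Imaging scores appearance where we need performance, and appearance can outlast it. Intact membranes correspond to the crystal dimensions and yellow pollen, and metabolism to lasting order and seed. Imaging could therefore approve a solution that leaves slices barely active.

In human lung slices, chelators roughly halve activity at three weeks and cut it fivefold at four, while staining misses the loss. For pig tissue, this is only a suspicion, so borrow the reader. Measure each animal's fresh baseline, store punches in both formulations for 25 days, rewarm for three hours at 37 °C, and assay triplicates. Omit the chelators if retained activity follows the human pattern.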